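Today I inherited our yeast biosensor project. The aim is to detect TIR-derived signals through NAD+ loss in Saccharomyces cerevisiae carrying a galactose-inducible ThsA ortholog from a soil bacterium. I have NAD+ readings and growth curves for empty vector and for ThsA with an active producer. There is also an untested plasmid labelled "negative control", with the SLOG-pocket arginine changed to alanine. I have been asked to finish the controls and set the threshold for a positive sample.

Each reading arises from a balance between the yeast's own NAD+ metabolism, ThsA's resting activity and whatever activity the signal adds. The pocket mutant gives me a valid baseline only if it removes the last contribution without changing the resting activity.

I cannot assume that. SLOG appears to restrain ThsA as well as receive its signal, and pocket substitutions can make the Bacillus cereus enzyme autoactive and lethal in leaves. If mine behaves similarly, a threshold based on it would discard true positives. The evidence is narrow, and equivalent changes in another ortholog can just remove sensitivity in vitro, so I need an answer in yeast.

1. I will first induce mutant and wild type separately with no producer. Empty vector, a catalytic mutant equivalent to N112A and a constitutive NADase will run alongside.
2. I will repeat the set with an active producer and its catalytic-glutamate mutant, keeping plasmid numbers equal.
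3. I will turn producer expression down until it affects neither NAD+ nor growth alone.
4. I will run a time course, since leaf timings will not transfer, measuring NAD+ per cell early and viability later. Normal growth could conceal partial depletion.
5. I will blot for ThsA and compare at similar abundance. Less NAD+ than unstimulated wild type means the mutant is autoactive. It counts as signal-blind only if resting activity is not raised and the producer adds nothing. Readings near the detection limit will require weaker induction first.
6. If it is autoactive, I will add the catalytic mutation, which should restore NAD+ and growth. That would still leave open whether a yeast metabolite activates it, which purified protein with and without extract could help resolve.

I will set the threshold from replicate variation in wild-type ThsA with the dead producer. Meanwhile, I am relabelling that tube "pocket mutant, activity unknown".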